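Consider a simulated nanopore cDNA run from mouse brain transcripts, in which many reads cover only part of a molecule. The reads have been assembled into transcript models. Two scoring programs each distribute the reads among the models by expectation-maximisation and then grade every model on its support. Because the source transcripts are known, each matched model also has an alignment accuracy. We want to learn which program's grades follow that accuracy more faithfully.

Start with one read. Model j receives the share θⱼLⱼ / ΣₖθₖLₖ, where θ is estimated abundance and L is the read's likelihood under that model. A model contained in another has no exclusive reads. If the longer model explains their shared reads adequately, iteration can drive the shorter one's abundance towards zero, taking its grade to the bottom.

Accuracy is F = 2PR/(P + R), with P and R being correct bases divided by model length and true transcript length, respectively. No term involves competing models, so F can remain high.

The data therefore mix read-supported models with models stripped of reads. A pooled correlation depends on how each program ranks both groups, and the stripped group can determine the winner.

It follows that two comparisons are needed. Flag each program's bottom band, verifying containment and near-zero read counts among its accurate members. Compute both Spearman correlations on all matched models, then again without models flagged by either program. Since filtering conditions on the grades, publish both comparisons, with counts and paired bootstrap intervals for the differences. Only agreement between them supports an overall winner.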